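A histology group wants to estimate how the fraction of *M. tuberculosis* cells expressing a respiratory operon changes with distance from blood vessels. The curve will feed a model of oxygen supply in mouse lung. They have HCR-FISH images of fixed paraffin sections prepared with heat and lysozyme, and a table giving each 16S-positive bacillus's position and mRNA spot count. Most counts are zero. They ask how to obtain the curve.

A spot appears only when probes reach a transcript. With n copies, each independently detected with probability p, a cell scores positive with probability 1 − (1 − p)ⁿ. Small p still reveals plentiful rRNA but hides rare mRNA, so fitting these zeros could map permeability instead of expression.

Raising p means clearing each barrier before the one it covers. Restain fresh sections under RNase inhibition, at 37°C unless specified.

1. Capsule is outermost, so begin with 1 µg/mL amylase plus 1:1000 pullulanase (60 minutes).
2. Lipids and proteins call for 1% SDS (room temperature, 15 minutes), 10 µg/mL proteinase K (10 minutes), then 30 U achromopeptidase (40 minutes).
3. Mycolates, which lysozyme cannot cleave, receive 0.2 M HCl (2.5 minutes), then 1 mg/mL trehalose dimycolate hydrolase plus 1.5 mg/mL lysin B (120 minutes).
4. Peptidoglycan is now accessible to 10 mg/mL lysozyme (60 minutes).
5. Tris-EDTA retrieval follows (95°C, 15 minutes).

Cool, wash and probe without postfixing. Results differ among laboratories, so verify detection of a constitutive mRNA at every distance before fitting the positive fraction.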